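When identifying a phage receptor in Klebsiella, it is natural to delete one capsule gene, confirm rough colonies, and attribute any remaining adsorption to another receptor. But a rough, plaque-resistant mutant, even ΔwcaJ, can retain high-molecular-weight polysaccharide and adsorb most phage within an hour, while similar-looking mutants bind almost none.

In Klebsiella pneumoniae K7 (serotype K2), deleting any one of the glycosyltransferase genes wcaJ, GT-1 or GT-2 gives rough colonies, compact pellets, almost no visible capsule by scanning electron microscopy, and no plaques with phage GH-K3. Yet ΔwcaJ adsorbs most of the phage in an hour, and ΔGT-1 about half. Both still show phage spots and retain alcian-blue-staining material above 250 kDa, though it is much smaller than wild-type capsule. ΔGT-2 has broadly distributed material, including small fragments, and adsorbs less than a tenth.

The large polymer may be incomplete capsule that still binds phage, but neither its identity nor its role is established. Alcian blue is not capsule-specific, and the phage could instead be binding a more exposed receptor such as OmpC or lipopolysaccharide (LPS).

Measure adsorption on at least two different capsule mutants, at 60 minutes as well as the usual 10. The later reading can roughly double the binding seen on slow binders while poor ones stay below a tenth, and mutants can differ about tenfold. Start with this approach in similar systems too. Use 2 × 10⁹ CFU/ml and 100 bacteria per phage at 37°C, with a cell-free control, and sample the wild type before progeny emerge.

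A gel also distinguishes similar-looking mutants. Extract polysaccharide from 10⁹ CFU with hot water-phenol, and remove protein, nucleic acid and LPS. Run it beside wild-type extract on 12% SDS-PAGE and stain with alcian blue, silver-staining LPS separately. Compare size distributions, since total polysaccharide can be unchanged in a rough mutant.

Results differ between labs, so check your own phage and host with the two-time-point assay, and run the gel on any mutant that binds. If large polymer remains, the first thing to try is treating the cells with a capsule-specific depolymerase to see whether the band and the binding disappear together.

Mutant adsorption that stays at background for an hour still supports capsule dependence, and binding to cells chemically shown to lack capsule still points to another receptor. Otherwise, do not call binding capsule-independent until you have examined the remaining polysaccharide and compared different capsule mutants at early and late times.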